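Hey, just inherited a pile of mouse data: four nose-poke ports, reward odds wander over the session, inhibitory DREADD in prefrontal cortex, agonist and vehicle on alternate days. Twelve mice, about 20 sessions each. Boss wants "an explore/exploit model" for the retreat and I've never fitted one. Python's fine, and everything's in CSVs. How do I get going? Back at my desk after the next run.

Fit a simple Q-learning model with a softmax choice rule. Each port has a value, the chosen one moves towards the outcome by a learning rate, and an inverse temperature sets how consistently the mouse picks the best. Lower inverse temperature is your first measure of exploration.

Build one table of mouse, session, treatment, trial, port and reward. Before fitting, plot switching after wins and losses for each mouse under each treatment. That is a retreat slide even if the model misbehaves.

Minimise the negative log likelihood with scipy.optimize.minimize, using ten random starts, learning rate bounded between 0 and 1, and inverse temperature between 0 and 20. Pool sessions within each mouse and treatment, resetting values each session, then compare the twelve pairs of estimates.

Next add a bonus for repeating recent choices, since mice perseverate and that can look like exploitation. Give each port a trace H, starting each session at zero and updated after every trial by H += rate * (chosen - H), where chosen is 1 or 0. Fit its weight and rate (0 to 1) per treatment. A rate of 1 gives a simple last-choice bonus.

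Try port biases and forgetting too, keeping whatever improves prediction of held-out sessions. Simulate from your fits to check that you recover the parameters and reproduce the switching plots. A Kalman filter with an uncertainty bonus can wait unless your boss specifically means information seeking. If so, keep the trace, since a treatment effect on perseveration could otherwise mask one on exploration.

Ask whether any mice got agonist without the DREADD, since you need them to attribute an effect to inhibition, and check trial counts and latencies for sedation.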